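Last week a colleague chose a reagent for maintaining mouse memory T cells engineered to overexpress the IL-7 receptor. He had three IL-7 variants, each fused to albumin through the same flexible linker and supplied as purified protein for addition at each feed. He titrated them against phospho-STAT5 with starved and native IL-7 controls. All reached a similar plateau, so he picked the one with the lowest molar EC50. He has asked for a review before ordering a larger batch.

His choice is sound. A cytokine, a linker and an engineered receptor do bring to mind a design in which potency can mislead. When a cell continuously makes a cytokine joined to that cytokine's own receptor, a strong binder may give almost no signal while a weak one supports survival. Such a design calls for screening attenuated ligands together with linkers and judging them over several days without added cytokine.

Here, however, the fusion partner is albumin, and the protein is pipetted into the medium. The cells synthesize their receptors with no ligand attached and encounter IL-7 as a soluble supplement. His titration therefore measured the same molecules, delivered in the same way, that the cultures will receive. There is no reason on these grounds to favor a weaker variant or build a linker panel.

He should order the most potent reagent, dose it near the start of the plateau, and make the usual check that viability and cell numbers hold between feeds.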